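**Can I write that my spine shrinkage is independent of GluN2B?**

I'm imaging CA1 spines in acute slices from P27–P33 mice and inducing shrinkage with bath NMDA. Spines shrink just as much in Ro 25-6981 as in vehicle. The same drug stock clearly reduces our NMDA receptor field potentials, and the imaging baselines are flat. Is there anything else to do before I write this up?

You can't conclude that yet, because your result is also expected when GluN2B is essential. Ro 25-6981 lowers current through an allosteric site in the amino-terminal domain. Agonist still binds, and binding drives shrinkage through the GluN2B tail without ion flow. Even cutting the current in half won't protect the spines.

Repeat the experiment with conantokin-G, which competes for the glutamate site on GluN2B. Give 2 µM peptide or vehicle for 40 minutes beforehand and throughout imaging. Collect 30 minutes of baseline, apply your established NMDA dose, and image for an hour more. Normalize background-subtracted, brightness-corrected spine fluorescence to baseline, dropping runs whose fitted baseline drifts over 7%. Compare animal means at 50–60 minutes, starting with eight or nine mice per group.

If most of the shrinkage disappears, that supports GluN2B dependence. If it remains, make sure the peptide cuts your isolated field potentials by around two-thirds. Bear in mind that it also hits mixed GluN2A/GluN2B receptors and its selectivity isn't fully mapped, so a GluN2B deletion would be more convincing.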